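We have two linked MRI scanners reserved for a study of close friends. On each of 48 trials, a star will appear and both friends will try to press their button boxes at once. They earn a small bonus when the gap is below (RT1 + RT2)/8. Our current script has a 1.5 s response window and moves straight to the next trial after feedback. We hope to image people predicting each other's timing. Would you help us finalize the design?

As written, your game pays friends for racing to the star. Their fastest reactions will often coincide without any prediction, and the short window encourages exactly that.

The key repair is to make quick presses face a stricter margin. Working in seconds, set A = (exp(RT) − 1)/2.5 whenever RT is under 1.6, and A = RT from there upward. Pay the bonus when the unaltered gap is smaller than (A1 + A2)/8.

During the briefing, say, "Aim to press when your friend does. Think about your timing before each star. Going fast makes this harder." Keep the mathematics and the changeover point to yourselves.

Extend the window to 6 s, insert a 5 s planning pause, and penalize presses that precede the star or never come.

Labs have not had uniform success with this, so try it outside the scanners first. Have some pairs race and others coordinate. If racing pays as often, narrow the fast margins further while keeping the curve nearly continuous. Also plot response times and raw gaps, since waiting longer earns a generous margin by itself.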